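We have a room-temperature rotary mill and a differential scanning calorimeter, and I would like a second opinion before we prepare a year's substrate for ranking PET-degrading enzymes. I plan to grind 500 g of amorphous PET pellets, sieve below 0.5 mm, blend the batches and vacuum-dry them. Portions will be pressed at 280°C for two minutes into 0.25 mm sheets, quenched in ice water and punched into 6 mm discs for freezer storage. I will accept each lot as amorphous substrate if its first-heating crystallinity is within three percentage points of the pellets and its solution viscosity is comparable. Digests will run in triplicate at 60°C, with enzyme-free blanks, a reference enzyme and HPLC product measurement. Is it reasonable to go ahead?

Milling at room temperature can warm PET locally past its glass transition, around 75°C, and heat and strain can then induce crystallinity. That would matter if the powder were your substrate. But you press it at 280°C, well above the melting range of about 250 to 260°C, and a thin layer heats through in seconds, so two minutes should erase that history. Cooling is similarly quick. With a half-thickness of 0.125 mm and a thermal diffusivity near 0.1 square millimetres per second, the sheet's internal cooling time is a fraction of a second, far shorter than PET needs to crystallise appreciably. Your first-heating measurement would catch a slow quench.

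Melting does give any absorbed water a chance to cut ester bonds, and shorter chains could change digestibility. However, vacuum drying removes most of that water, the hot step is brief, and the viscosity comparison would expose substantial chain scission from either the press or the mill.

Over a year, a quenched glass also slowly relaxes into a denser, less mobile state, which can slow enzymatic attack without raising crystallinity. The rate falls steeply with distance below the glass transition, though. In a freezer at around minus 20°C, your discs sit some 95 degrees below it, so drift between the first and last month should be small.

The chains will move more during digestion, because water lowers the glass transition towards your assay temperature. Some relaxation will occur at 60°C, but crystallisation there is slow, and every enzyme meets discs with the same starting state and thermal exposure. That is part of the condition under which you are ranking them. The blanks account for background product release, while the reference enzyme would reveal shifts between lots or runs.

Yes, it is reasonable to go ahead as planned. I am fairly confident that this preparation and your existing acceptance checks will give you a consistent substrate for the year.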